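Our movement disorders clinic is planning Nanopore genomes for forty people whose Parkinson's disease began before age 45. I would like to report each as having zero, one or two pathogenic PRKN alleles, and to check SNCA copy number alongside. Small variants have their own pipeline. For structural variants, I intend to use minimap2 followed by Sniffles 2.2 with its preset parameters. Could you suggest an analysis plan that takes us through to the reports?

Pay most attention to apparent carriers. Default Sniffles can report one large PRKN deletion while its coverage filter suppresses a larger one on the other allele. Whatever makes that particular deletion fail, the recovery step is the same.

After checking the pipeline with a known large variant, call every alignment twice, adding `--long-del-coverage 1.5 --long-dup-coverage 1.1` the second time. This retrieves the deletion. I would not vouch for every extra call, so check each for junction-spanning reads and appropriate depth in IGV.

Plot depth over both genes and their flanks against the diploid baseline. Expect about 0.5 for a heterozygous deletion, 1.5 for a duplication and 2 for a triplication. SNCA gains of roughly 0.3 to 2 Mb go uncalled even with these options or NGMLR realignment. Optical mapping finds them, so use it for shifts lacking a call with matching ends. It also phases paired deletions, which MLPA cannot.

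Keep one-deletion and no-gain results undetermined, and issue each report once the rerun is complete and all clear shifts are explained.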